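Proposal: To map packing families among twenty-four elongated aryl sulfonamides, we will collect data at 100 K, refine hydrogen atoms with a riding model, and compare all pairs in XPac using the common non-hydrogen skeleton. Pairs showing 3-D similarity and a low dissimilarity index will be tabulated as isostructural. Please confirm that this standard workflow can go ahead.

Review: The last step treats a pattern that extends in every direction as though it filled the space. A repeating subset can run through an entire structure while omitting much of it, and a fit calculated on that subset ignores the omissions.

Here XPac could match alternate sulfonamide molecules and still give both results the authors require. Their map would then merge families that are distinct.

I would approve it with two additions. Each construct should be examined to confirm that every molecule takes part. Each pair should also overlay completely in Mercury using 20 to 30 molecules, since the default 15 may match only a double layer that stacks differently. Allow molecular differences, begin at 20% and 20°, and make sure the cluster reaches the adjoining layer. Tabulate as isostructural only pairs passing both tests, and list the others by the subset or layer they share.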